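Fluorescence from frozen leaves is used to estimate how much energy passes from photosystem II to photosystem I. Some light in the receiver's band, however, comes straight from the donor, and exaggerates the transfer unless its share is estimated from the spectrum.

Ultraviolet absorbance is similarly used to measure dipicolinic acid released from boiled spores. Unknown substances absorb alongside it, so a mutant with almost none may pass as normal against a buffer blank. Both methods go wrong by assuming that a wavelength belongs to one substance.

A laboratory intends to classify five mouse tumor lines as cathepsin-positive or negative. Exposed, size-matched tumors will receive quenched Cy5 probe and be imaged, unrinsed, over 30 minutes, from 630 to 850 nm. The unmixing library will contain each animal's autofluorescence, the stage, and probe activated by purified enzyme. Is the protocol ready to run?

The library describes the product, yet the substrate is also under the camera, and a signal with no category of its own is assigned to its nearest neighbor. Residual emission from intact probe will enter the activated channel as donor light enters the leaf's receiver band. An inactive line could then pass as positive, just as the defective spores pass as normal.

The protocol therefore needs another component, because intact probe can emit a distinguishable spectrum. Measure it on skin as soon as the probe is applied. Replace the purified-enzyme reference with one from a known active tumor at its peak, which captures the effects of tissue, and subtract autofluorescence from both. Not every probe need show a shift, so test the library before classifying anything: skin should register as intact probe and stay low in the activated channel while the active tumor rises.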